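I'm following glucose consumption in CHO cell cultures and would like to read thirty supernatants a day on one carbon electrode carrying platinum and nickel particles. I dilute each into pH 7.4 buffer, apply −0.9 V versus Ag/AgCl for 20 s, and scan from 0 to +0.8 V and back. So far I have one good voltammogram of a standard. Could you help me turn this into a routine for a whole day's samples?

Add a 60 s hold at −0.2 V after every scan. Without it, the response tends to fall with use, and your later samples will suggest that the cells consumed more glucose than they did.

Your platinum mainly makes hydroxide, while NiOOH oxidizes the glucose. The likely foulant is gluconate, which clings to oxidized nickel and lets go at mildly negative potentials. An oxidative clean borrowed from platinum work therefore targets the wrong metal, and even holding at 0 to +0.2 V worsens reuse. The next sample's −0.9 V pulse will not prevent the decline either.

Program this sequence without stirring:

1. Apply −0.9 V for 20 s.
2. Run your scan immediately.
3. Hold −0.2 V for 60 s in that same liquid.
4. Change to the next sample.

Run five such cycles in fresh buffer before calibrating. The hold setting rests on limited evidence, so repeat your top standard on separate electrodes with no hold and with holds near −0.2 V. Keep whichever gives the steadiest raw currents, then check blanks and spiked medium.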